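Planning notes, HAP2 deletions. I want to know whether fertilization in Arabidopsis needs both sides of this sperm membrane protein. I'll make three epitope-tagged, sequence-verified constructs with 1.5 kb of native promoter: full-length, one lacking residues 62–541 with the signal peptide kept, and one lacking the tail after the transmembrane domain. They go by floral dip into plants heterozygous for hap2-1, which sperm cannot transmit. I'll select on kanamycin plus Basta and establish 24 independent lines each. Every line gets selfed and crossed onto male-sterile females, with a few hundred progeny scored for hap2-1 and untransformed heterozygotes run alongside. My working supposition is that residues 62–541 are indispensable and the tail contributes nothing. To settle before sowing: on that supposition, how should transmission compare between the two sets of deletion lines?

The quantity to follow is the hap2-1 allele, from pollen to Basta-resistant seedling. Double selection retains primary transformants carrying both the mutation and a construct. With one unlinked, hemizygous insertion, each makes four equally common pollen classes: wild type or hap2-1, each with or without the construct. Mutant pollen without the construct is lost at fertilization. If the construct works, three classes succeed and one carries hap2-1, giving one-third transmission onto male-sterile females. If it fails, transmission is essentially zero.

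Selfing adds a second route, because eggs transmit hap2-1 normally. Half the progeny are therefore resistant even without rescue. With rescue, the sensitive fraction is one-half times two-thirds, leaving two-thirds resistant. These progeny should be scored on Basta alone, since adding kanamycin would change the denominator.

A construct could also be lost functionally through silencing, mimicking an essential deletion. That will probably affect some insertions, but it would have to affect nearly all 24 to mislead, which is unlikely with a shared promoter and a rescuing full-length control. Instability or misrouting of the protein lacking residues 62–541 could affect every line. That would not alter the predicted transmission, although the tag should be checked in sperm before assigning the region a direct role in fusion.

On the stated supposition, the tail-deletion lines should transmit hap2-1 far better, matching the full-length lines at about 33% in crosses and 67% on selfing. The 62–541 deletion lines should match untransformed heterozygotes, at about 0% and 50%. Individual rescuing lines may fall lower through weak expression, or approach 50% in crosses through multiple insertions. The crosses will give the clearest comparison, and failure of the tail-deletion set despite properly expressed protein would count against the supposition.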